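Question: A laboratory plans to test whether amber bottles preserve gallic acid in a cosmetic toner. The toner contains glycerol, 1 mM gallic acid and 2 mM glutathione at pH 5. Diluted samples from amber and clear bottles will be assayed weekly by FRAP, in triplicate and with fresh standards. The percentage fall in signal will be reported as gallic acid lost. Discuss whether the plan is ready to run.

Model answer: The plan assigns a change in a shared signal to one ingredient, although a second can also change with time. Where one component amplifies another's response, losing the amplifier looks just like losing the analyte. A small response from that component alone offers no protection.

Glutathione is the amplifier here. Although weak in FRAP by itself, a thiol at twofold excess approximately doubles the signal from gallic acid, and certain pairs rise almost fivefold. If glutathione oxidises in storage, the reading could fall substantially with the phenol intact, and the bottles would be ranked on the wrong compound.

The plan therefore needs revision. A stoichiometric correction is unsafe, because recycling is an unproven explanation and one or two electrons per thiol generally account for too little. CUPRAC would give an additive total, but that would still include glutathione.

The laboratory should remove the bias by adding mercury(II) acetate before the FRAP reagent, initially at about 2.5 moles per mole of thiol, with precautions and waste disposal suited to its high toxicity. Aged samples need a dose series to locate the plateau without turbidity. The blank must be unaffected, and a masked standard mixture must match gallic acid alone within about 10%.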